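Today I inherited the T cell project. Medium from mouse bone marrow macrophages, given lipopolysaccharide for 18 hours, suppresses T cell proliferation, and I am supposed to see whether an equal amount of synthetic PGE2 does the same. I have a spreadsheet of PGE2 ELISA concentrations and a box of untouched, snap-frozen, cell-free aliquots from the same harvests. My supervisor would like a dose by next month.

I could just use the spreadsheet mean, but what did that antibody see? These cells also make PGD2 and thromboxane. If related lipids contributed, I would overdose the T cells and might wrongly credit PGE2. A COX2 inhibitor control won't help, because it lowers them all together.

So I need liquid chromatography with tandem mass spectrometry. I'll ask the lipidomics core to put 3 ng of PGE2-d4 into each 1 mL aliquot before extracting, so that losses cancel. Above all, I want to see authentic PGD2 and PGE2 resolved on their column, since the two share a transition. I'll read nanograms from the area ratio of PGE2 to PGE2-d4 on that day's curve, divide by sample volume, and dose at 2.84 nM per ng/mL.

I shouldn't assume our kit is wrong, as not every lab finds a gap. Dividing each spreadsheet entry by the core's value will tell me. If the core can't fit us in, I'll label the readings immunoreactive prostaglandins and titrate down from them about a hundredfold, claiming no match.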